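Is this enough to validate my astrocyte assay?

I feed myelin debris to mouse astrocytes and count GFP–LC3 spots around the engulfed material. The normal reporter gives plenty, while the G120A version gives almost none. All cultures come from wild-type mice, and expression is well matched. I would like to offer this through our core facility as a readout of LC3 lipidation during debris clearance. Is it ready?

Not yet. Your astrocytes still lipidate their own LC3, which might crowd G120A off sites it could otherwise occupy. Matching expression leaves that possibility intact.

Put each construct into Atg5-null astrocytes with no detectable LC3-II, and into matched controls. For every combination, subtract unfed from fed spot counts. Recruitment of both constructs in null cells means your spots can arise without lipidation. Losing both responses while engulfment continues supports your readout. Whether astrocytes show this masking is uncertain, so check before offering the service.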